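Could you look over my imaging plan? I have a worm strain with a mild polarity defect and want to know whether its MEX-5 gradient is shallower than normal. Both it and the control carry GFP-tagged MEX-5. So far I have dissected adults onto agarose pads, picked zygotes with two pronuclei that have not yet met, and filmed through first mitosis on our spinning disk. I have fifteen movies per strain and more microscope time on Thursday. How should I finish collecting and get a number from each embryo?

Averaging those movies could credit the mutation with variation caused by your mount. Two separate pronuclei are visible while polarity is still being established, and a weakly polarizing embryo compressed then can behave variably. Wild type generally tolerates the pressure, so identical handling does not cancel it. On Thursday, let the embryos polarize inside their mothers.

1. Have the microscope and a 2% agarose pad ready. Dissect in M9, mount immediately, and record when the coverslip touches down.
2. Stage at once in transmitted light, noting the delay. **Keep a zygote only if its maternal pronucleus was already migrating toward the paternal one at mounting, or if it was older but not past your imaging stage.** This step matters most.
3. Discard younger and doubtful embryos. Do not let them catch up on the slide, since they would polarize under pressure. Cut more worms instead.
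4. Make these decisions for both strains before seeing fluorescence. Keep old movies only if you can establish that they meet the same rule.
5. Image the midplane at nuclear envelope breakdown, and at pronuclear meeting when possible. Analyze the stages separately, because weak gradients can fade in mitosis.
6. Average a wide stripe along the long axis and scale position to embryo length. Calculate (A − B)/(P − B), where A and P are means in fixed anterior and posterior windows and B is background from untagged embryos.
7. Include par-1 RNAi embryos as a no-gradient reference, expecting a ratio near one.
8. Plot ratio against mounting stage. If the youngest accepted mutants are shifted or more scattered, move the cutoff later for both strains and confirm with fresh embryos.

This precaution rests on experience with one par-1 phosphorylation-site mutant, and the effect's size, direction and mechanism are not established. To test your strain, compare the mean and spread of early and late mounts at the same imaging stage.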